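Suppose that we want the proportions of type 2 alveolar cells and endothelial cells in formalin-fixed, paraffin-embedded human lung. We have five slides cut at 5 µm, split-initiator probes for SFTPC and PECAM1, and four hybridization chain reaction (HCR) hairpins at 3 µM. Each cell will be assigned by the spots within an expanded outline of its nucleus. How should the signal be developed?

The assignment treats every amplified spot as evidence of a target. Yet an amplifier left in excess for many hours has opportunities to make signal where no target lies, and a counting program accepts those spots with the rest.

Paraffin sections are autofluorescent, so the natural choice is a bright, overnight reaction at the standard 60 nM per hairpin. That can give nonspecific signal, probably because surplus hairpins adhere to tissue or polymerize without an initiator. Negative cells would cross the threshold, and both populations could be overestimated. Stopping early would dim the real spots too.

Concentration is therefore worth tuning as well as time. Keep the overnight incubation and start at 6 nM per hairpin. Heat each hairpin separately at 95 °C for 90 seconds, and cool for 30 minutes at room temperature in darkness. Add 1 µL of each of the four to 496 µL of amplification buffer, apply 100 µL per slide, and leave under coverslips for 12 to 16 hours, again dark and at room temperature.

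This gives spots countable enough to classify lung cells, although its advantage rests on one laboratory's experience. Before committing the five slides, compare 6, 20 and 60 nM on adjacent spare sections, each with a no-probe control, and adopt the lowest concentration that preserves detection in known positive cells.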